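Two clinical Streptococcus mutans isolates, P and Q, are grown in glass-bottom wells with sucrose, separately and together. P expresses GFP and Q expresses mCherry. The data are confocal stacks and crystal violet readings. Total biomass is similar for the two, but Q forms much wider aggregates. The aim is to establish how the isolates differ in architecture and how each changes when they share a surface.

Write a labeled strain's aggregate size as its parent's size plus a construct effect. Ignoring noise, the observed contrast is:

Q_red − P_green = (Q − P) + e(Q, red) − e(P, green).

One contrast cannot separate three unknowns. Crystal violet supplies none of them, because it measures amount rather than shape. Nor can e(P, red) substitute for e(Q, red), since an mCherry construct may aggregate just one isolate. Evidence is too thin to supply a typical value, so each effect needs measuring:

e(isolate, color) = labeled strain alone − unlabeled parent alone.

It follows that you must build both isolates in both colors and image all four beside their parents. Use one spectrally separate counterstain, at least three independent experiments and at least five sites per sample. Repeat the subtraction for coverage and thickness.

Reject strains whose effects consistently exceed replicate variation, and choose opposite colors from the remainder. Averaging reciprocal pairings would merely halve a lone artifact. With a valid pair, compare each strain in a 1:1 mixture against itself alone, holding total inoculum constant.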